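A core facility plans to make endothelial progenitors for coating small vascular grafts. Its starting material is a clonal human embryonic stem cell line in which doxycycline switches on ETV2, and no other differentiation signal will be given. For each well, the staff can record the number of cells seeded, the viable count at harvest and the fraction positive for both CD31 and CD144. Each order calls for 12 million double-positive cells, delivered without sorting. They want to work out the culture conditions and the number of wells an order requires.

Begin with what a well contains. Seed N cells, and at harvest there are C viable double-positive cells and U other viable cells. The count gives H = C + U, and cytometry gives purity P = C/H. Yield is therefore Y = H × P ÷ N.

Without sorting, U must be small, so the medium must be chosen for P, even at the expense of H. Advanced DMEM/F12 with GlutaMAX and ascorbate, familiar from mesoderm protocols, gives a P of only about a third. Expect roughly four fifths in mTeSR and over nine tenths in plain DMEM/F12. Insulin lowers P, which excludes Advanced DMEM/F12, ITS and standard B-27. It cannot explain the entire order, because mTeSR contains it too. Richer media may sustain U, but that is unproven.

In plain medium, H falls below N, so Y is below one. Growth will not fill a sparse well, and the cells must be there from the start. The procedure follows.

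1. Seed about 2 million single cells per well of a Matrigel-coated six-well plate in mTeSR with 10 µM Y-27632.
2. After 24 hours, confirm near confluence, rinse, and add plain DMEM/F12 with 1 µg/mL doxycycline, without serum or growth factors.
3. Renew that medium on each of the next two days.
4. Harvest with Accutase at 72 hours and measure H and P, expecting P above 0.95. If it is low, check formulation and starting confluence first.

The number of wells is the target ÷ (N × Y). Supposing Y were 0.6, an order would need 12 million ÷ 1.2 million, or ten wells. Few lines underpin these expectations, so compare 1, 2 and 3 million cells per well over three independent runs before fixing N and acceptance limits.

Any growth must come afterward, on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Finally, P measures only markers, so maturity and function need their own tests.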